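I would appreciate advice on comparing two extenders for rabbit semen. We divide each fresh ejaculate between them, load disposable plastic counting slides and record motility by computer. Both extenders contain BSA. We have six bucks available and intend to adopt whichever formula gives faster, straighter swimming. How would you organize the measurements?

Begin by watching the sperm heads on those slides in each extender. A head that stays put while the tail lashes is attached, although your software may call the cell motile. An extender that reduces attachment could therefore win without improving swimming. For instance, permanent tethering of a third of the cells cuts mean straight-line velocity by about a third.

BSA fails to keep most freshly ejaculated mouse sperm off glass. Whether that carries over to rabbits or plastic is uncertain, so test your own combination.

Use fresh ejaculates, and tally moving cells as free, temporarily stuck or permanently stuck. If about 10% or fewer stick in both extenders, keep your slides. If more do, build a chamber from glass dipped in molten 0.5–1% agarose and dried, coating both inner faces. Rehydrate it, run it beside the plastic with a split sample, and confirm that sticking falls to that level while tails remain vigorous.

Then compare extenders at a matched time after collection, using cells that never attach. Report the proportion stuck for every buck and extender too.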